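Living cells react to being prepared, and that reaction can pass for their ordinary biology.

Take primary blood vessel cells, which often express introduced DNA poorly. You might think them feeble protein producers, but they probably detect the foreign DNA and mount a defence that suppresses it. Temporarily inhibit the defensive signalling, and expression rises.

Or take muscle precursor cells. Detach them and deliver DNA with a polymer while they float, and few go on to form fibres. Treat them as an attached layer and they do much better. Possibly detachment and concentrated polymer together are too much. In both cases, an apparent weakness of the cells depends on what we have just done to them.

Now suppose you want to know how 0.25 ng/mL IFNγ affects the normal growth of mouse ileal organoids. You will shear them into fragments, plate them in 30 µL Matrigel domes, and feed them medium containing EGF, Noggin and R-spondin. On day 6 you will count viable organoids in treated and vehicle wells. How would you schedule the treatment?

Notice that your experiment begins by tearing tissue, and disturbed cells may cope badly with whatever arrives next. Shearing corresponds to the detachment or DNA loading, and organoid number to the fibres or protein. Dose straight away, and you will mistake the vulnerability of fragments for growth inhibition. Vehicle wells won't expose the error, because it takes injury and cytokine together.

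Here the mechanism is unknown, so we have no defence to inhibit. The remedy is time. This dose lowers establishment when added within five minutes, but not after 90. Give every well cytokine-free medium for the same interval, at least 90 minutes and conveniently 24 hours. Count, add IFNγ, and renew it two days later. After four days of exposure, return to plain medium, since stem cells are reduced by five.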